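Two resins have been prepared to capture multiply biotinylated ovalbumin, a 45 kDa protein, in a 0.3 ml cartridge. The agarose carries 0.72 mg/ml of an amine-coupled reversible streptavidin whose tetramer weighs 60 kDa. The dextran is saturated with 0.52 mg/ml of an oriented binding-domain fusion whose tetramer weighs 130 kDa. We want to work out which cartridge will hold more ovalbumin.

The fusion is over twice as heavy, so its milligrams conceal a shortage of molecules. Density in nmol/ml equals 1,000 × mg/ml ÷ kDa, giving 12 for agarose and 4 for dextran.

Each tetramer captures some average number of targets, so target per millilitre equals density multiplied by that number. Assume two usable sites, with efficiencies of 0.5 for amine coupling and 0.75 for anchoring. Agarose then predicts 12 × 1 = 12 nmol/ml, and dextran 4 × 1.5 = 6. Orientation cannot repay the threefold deficit, so choose agarose. The efficiencies are provisional, so verify by overloading a cartridge.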